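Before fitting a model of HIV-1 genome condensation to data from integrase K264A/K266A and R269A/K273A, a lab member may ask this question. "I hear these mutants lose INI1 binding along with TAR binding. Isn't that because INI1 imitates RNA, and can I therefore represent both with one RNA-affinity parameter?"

A single parameter is tempting, but it credits RNA with both losses.

1. Keep two terms. The interactions require overlapping regions and fall about equally in the isolated C-terminal domain.
2. Leave mimicry out of the equations. Acidic INI1 residues may imitate phosphates, though disturbed folding could also produce paired losses.
3. Measure full-length INI1 binding beside wild type, W235F (positive) and W235E (negative). LEDGF binding can survive INI1 loss, making it an inadequate control.
4. Unless independent evidence separates the contributions, fit their combined effect and assign it to the mutated region.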